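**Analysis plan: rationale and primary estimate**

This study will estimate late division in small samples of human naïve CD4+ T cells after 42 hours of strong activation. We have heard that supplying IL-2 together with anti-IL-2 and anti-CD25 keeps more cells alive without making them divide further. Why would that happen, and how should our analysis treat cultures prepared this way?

Blocked cells die partly from lack of IL-2 signal, and adding 31.6 U/mL improves survival without detectably extending division. Signaling through the receptor's beta and gamma chains may favor survival. Alternatively, survival may need less signal than division, with enough leaking through incompletely blocked CD25.

Our analysis requires neither explanation. We will calculate C_i as generation i's absolute live count divided by 2^i, then compare supplemented and blockers-only wells. Where late survival, ΣC_i, improves and mean division number, Σ(i × C_i)/ΣC_i, matches, supplemented wells will provide the primary estimate.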